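How much can be over before I take my first reading? I've been reading about lotilaner, an insecticide that blocks a fly ion channel. Arriving together with a little of the channel's natural activator, it initially increases the current, for reasons that remain unsettled. Anyone who soaks the cell in drug before recording sees only inhibition.

Then there is induced deletion of a gene that mouse sperm precursors need. Cells lose the protein within days and then die. A late sample consists mostly of cells that escaped, so the deletion looks inefficient. The mechanisms differ, but each system passes through a state that a delayed observer never sees.

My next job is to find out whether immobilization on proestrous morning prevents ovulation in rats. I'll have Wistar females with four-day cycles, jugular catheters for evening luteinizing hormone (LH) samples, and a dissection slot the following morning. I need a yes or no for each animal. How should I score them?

I too will arrive long after the trigger. Oocytes could leave the ampulla, where they are usually counted, just as the deficient cells vanish from the testis. I would then call an early ovulation a blocked one. There is a useful difference, though. A past current or a dead cell can't be recovered, whereas oocytes that have moved may still be found in the same dissection.

In stressed mice, flat evening LH and an empty ampulla don't prove that ovulation failed, because some have oocytes lower in the oviduct, apparently shed early. For rats this is only my suspicion, and I need to check it.

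I'll remove both oviducts whole and verify that controls have oocytes in swollen ampullae. If an ampulla yields nothing, I'll open the full length with fine needles, noting how many oocytes I find and where. Downstream finds will call for an earlier collection in another cohort. Only two completely searched, empty oviducts will count as no ovulation detected.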